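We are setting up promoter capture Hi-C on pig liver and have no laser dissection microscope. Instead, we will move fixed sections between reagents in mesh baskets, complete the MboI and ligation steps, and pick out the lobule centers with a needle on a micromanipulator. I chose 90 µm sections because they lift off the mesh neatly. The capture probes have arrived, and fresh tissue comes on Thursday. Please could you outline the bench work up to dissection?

The change that matters most is to reduce the sections to 8–10 µm. MboI cuts poorly in thick fixed tissue, and your probes cannot enrich junctions that never formed. Sturdiness has to come from fixation.

1. Fix small pieces for 4 h in 1% paraformaldehyde at 17°C, and quench with glycine.
2. Section in ice-cold PBS, initially setting the vibratome to 0.5 mm/s and 0.75 mm amplitude.
3. Lyse for 20 min on ice in buffer with 0.2% Tween-20.
4. Incubate for 1 h in 1.2% SDS at 65°C, which properly fixed thin sections can withstand, then for 15 min in 1% Triton X-100 at 37°C.
5. Digest overnight and fill in with biotin for 2 h, both at 37°C, then ligate for 8 h at 25°C.

Pig tissue may differ from mouse, where the limit comes from, so rehearse in your baskets with a range of thicknesses. On a gel, the DNA should shorten with MboI and return to a tight, high band with ligase. Success with micrococcal nuclease would not predict either result.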